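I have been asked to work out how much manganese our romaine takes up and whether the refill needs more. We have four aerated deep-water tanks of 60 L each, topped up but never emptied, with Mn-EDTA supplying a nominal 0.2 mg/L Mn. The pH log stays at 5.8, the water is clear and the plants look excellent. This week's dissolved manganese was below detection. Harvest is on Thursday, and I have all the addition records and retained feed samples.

I should measure uptake in Thursday's plants and leave the refill alone until the results arrive. An empty solution does not prove that the romaine absorbed everything or needs more. The share missing from plants can be zero or exceed half, even in clear, chelated solution at this pH. Depletion is therefore only my upper limit, and no fixed discount will repair it.

For each tank, I'll dry, weigh and analyze young leaves, mature leaves and roots separately, then sum dry mass × concentration. I mustn't assume the roots are storing the difference.

I'll assay the retained feed and total all additions, including pH control. Recovery is (uptake + final concentration × final volume) / input, with final Mn bracketed between zero and the detection limit. If other elements reach 90 to 110% and Mn falls short, I'll record the gap as unaccounted for.

For the refill, I'll multiply target whole-plant concentration by about 3 g of dry mass per liter transpired. A target of 0.05 mg/g would give 0.15 mg/L. Only low tissue Mn would justify an increase.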